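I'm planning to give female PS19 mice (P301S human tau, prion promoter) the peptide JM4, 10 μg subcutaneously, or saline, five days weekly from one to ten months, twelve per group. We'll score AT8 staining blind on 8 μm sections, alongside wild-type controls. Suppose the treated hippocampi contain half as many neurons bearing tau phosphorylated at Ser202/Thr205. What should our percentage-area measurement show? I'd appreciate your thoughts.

Percentage area counts all AT8-positive material, including dendrites, axons and neuropil threads as well as cell bodies. AT8 recognises the Ser202/Thr205 epitope you specify, and ten-month PS19 hippocampus should generally carry enough pathology to reveal a decrease. Area will track positive neuron number, although the proportion depends on how much staining each neuron and its incoming fibres contribute.

One consideration is that JM4 could reduce expression from the prion-promoter transgene, leaving less human tau to phosphorylate. That would probably take a substantial, sustained reduction, and nothing here suggests the peptide causes one. Even then, fewer positive neurons would still give less stained area. It bears on the mechanism, which you could examine with human tau mRNA, but leaves the prediction intact.

Hippocampal atrophy could also alter the denominator. If saline mice shrink more, their staining becomes more concentrated, exaggerating the difference. To erase a halving, treated hippocampi would instead need roughly half the sectional area of saline hippocampi, or each remaining positive neuron would need to contribute twice the staining. Neither is likely, and recording the outlined area at matched levels will show any shrinkage.

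You should therefore see a clearly lower AT8-positive percentage area with JM4, roughly half the saline value after background subtraction if neuropil staining falls along with the cell bodies. As an illustration, 10% would become about 5%. Persistent threads would make the reduction smaller. With one fixed threshold, wild types should sit near background, saline PS19 mice highest and treated mice in between.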